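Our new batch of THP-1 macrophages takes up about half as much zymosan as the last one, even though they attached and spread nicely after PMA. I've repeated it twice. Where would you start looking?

I'd start with the differentiation and the history of the culture. THP-1 cells attach and spread well before they become fully phagocytic, and their response shifts with passage number, overgrowth and the PMA or serum lot. Compare those records between batches, especially the rest period after PMA. A reasonable standard is 25 to 50 ng/mL PMA from a fresh aliquot for 48 hours, followed by 24 to 72 hours without it, using cells kept below about a million per mL. Test for mycoplasma now, too.

Next I'd check the zymosan. A new lot, clumping or different opsonization can easily halve uptake. Disperse it well, count the particles, and dose per attached cell, at around 10 to 1. If you opsonize, use the same serum with intact complement. With a plate reader, normalize to cell number, since fewer cells can look like poorer uptake.

The quickest way to separate these is to thaw an early vial of the old batch, let it recover, and differentiate both side by side with identical reagents. Measure uptake at 30 and 60 minutes with a cytochalasin D control. If both are low, suspect the reagents or protocol. If only the new batch is low, it's the cells, and CD11b and dectin-1 staining may show why. In that case I'd go back to the earlier stock and bank plenty.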